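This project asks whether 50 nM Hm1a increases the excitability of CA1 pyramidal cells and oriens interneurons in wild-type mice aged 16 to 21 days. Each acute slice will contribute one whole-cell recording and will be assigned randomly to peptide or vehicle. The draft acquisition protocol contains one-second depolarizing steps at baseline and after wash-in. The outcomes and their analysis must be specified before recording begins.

Use the change in synaptically evoked spike probability as the primary outcome, starting near 50% and keeping stimulus intensity fixed. Step counts will be secondary because they can remain unchanged in responsive cells, probably because somatic current bypasses dendritic amplification.

We predict an increase in both populations with inhibition intact. Vehicle recordings will supply the negative control, a role that pyramidal cells cannot fill.

1. We will cut angled parasagittal slices and record in current clamp near −60 mV, allowing up to 50 pA of holding current and omitting synaptic blockers.
2. Schaffer collateral stimulation will be set separately for each cell to evoke four to six spikes in ten trials at 1 Hz.
3. The same stimuli will be delivered after wash-in. Within each cell type, we will compare the probability change between peptide and time-matched vehicle, accounting for cells from the same mouse. Drift is poorly characterized, so we will estimate it from our own controls.
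4. Only then will intensity be readjusted to recover 50% firing. A final-to-initial ratio below one will indicate greater excitability, with about one half expected for pyramidal cells.
5. Threshold, defined as the voltage where dV/dt reaches 10 mV/ms, will be compared at matched probability. It will also be checked before and after treatment with 10 ms somatic pulses at rheobase.
6. Fiber volley and field EPSP slope will be tracked for changes in input. Because Schaffer stimulation reaches oriens interneurons through pyramidal cells, additional interneurons will be driven from the alveus to bypass that relay. Their thresholds should fall by about 3 mV.

Inference will be limited to groups, since ten trials leave a standard error near 0.22 on each cell's change. We will draw no conclusions about NaV1.1 abundance or high-frequency input.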